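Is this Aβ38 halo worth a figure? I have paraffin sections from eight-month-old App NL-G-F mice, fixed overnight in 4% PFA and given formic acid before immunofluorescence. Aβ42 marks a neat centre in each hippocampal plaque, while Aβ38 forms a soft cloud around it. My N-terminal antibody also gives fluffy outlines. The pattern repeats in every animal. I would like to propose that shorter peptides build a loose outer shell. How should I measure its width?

Best answer: Your sections met PFA and then formic acid, a combination that can itself produce that halo in knock-in mice. The plaques may be too weakly fixed to withstand retrieval, although the mechanism is unproven. Neat Aβ42 is no reassurance because it changes little with fixative, and an artefact would also repeat in every animal.

Before measuring anything, perfuse a few more mice with PBS. Immediately immerse one hemisphere in PFA and the other in Bouin's fluid for one day. Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry, as it becomes explosive. Embed both halves, cut at 6 µm, apply 98% formic acid for four minutes, and repeat your stains with identical imaging settings. Switching to citrate will not cure the haze.

Expect solid plaques after Bouin's. The evidence is qualitative, so let your own pairs decide. If the shell depends on fixative, drop the claim. If you cannot get new tissue, describe it as possibly artefactual.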